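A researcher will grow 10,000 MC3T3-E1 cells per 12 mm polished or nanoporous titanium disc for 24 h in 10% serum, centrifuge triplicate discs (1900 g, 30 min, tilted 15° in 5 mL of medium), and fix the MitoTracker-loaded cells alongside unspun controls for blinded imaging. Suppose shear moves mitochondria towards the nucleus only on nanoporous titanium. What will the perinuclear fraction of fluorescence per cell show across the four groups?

A spin at 1900 g sounds enough to strip cells and leave a selected subset, but buoyancy cancels most of their weight. A cell of a few picolitres, about 5% denser than medium, experiences roughly 2–4 nN, only part of it along the tilted disc. Detaching an osteoblastic cell spread for 24 hours in serum takes roughly tens to hundreds of nanonewtons, so most cells should remain on both surfaces, and the comparison is fair.

The perinuclear fraction will therefore be higher on spun nanoporous discs than on unspun nanoporous discs, while spun and unspun polished discs will be similar. This appears as a surface-by-centrifugation interaction, with discs as the replicates.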